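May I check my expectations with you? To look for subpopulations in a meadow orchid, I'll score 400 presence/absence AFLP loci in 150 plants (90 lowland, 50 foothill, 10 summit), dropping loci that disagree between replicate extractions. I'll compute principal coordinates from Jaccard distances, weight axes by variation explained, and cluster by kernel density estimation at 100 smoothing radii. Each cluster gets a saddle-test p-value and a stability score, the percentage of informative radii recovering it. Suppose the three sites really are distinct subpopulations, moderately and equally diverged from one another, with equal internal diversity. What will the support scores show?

Let's follow the plants through to the scores. Extraction carryover can impair digestion and alter AFLP bands, but our replicate filter should remove much of that noise. Unless preparation batches track sites, we have little reason to expect it to favor one group. Jaccard distances then ignore shared absences, which treats our equally diverse sites about equally.

The ordination does something extra, because variation explained depends on how many plants lie along a direction. Picture the three sites at the corners of an equilateral triangle. The first axis mainly separates 90 lowland plants from 50 foothill plants, while the summit contrast carries roughly a quarter to a fifth as much between-site variation. When we weight by variation explained, we shrink that contrast and pull the summit toward the others.

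Now we smooth the points. With equal spread, our density peaks have heights of roughly 9:5:1. At small radii, ten plants can fragment or resemble a chance bump, and at larger radii their low peak is absorbed by a neighbor. That leaves a narrower range in which we recover them. The saddle test also depends on counts near the peak compared with counts at the saddle, so ten plants provide little evidence even when the valley is nearly empty. Very strong separation could rescue their stability, but with moderate divergence this imbalance is large enough to matter.

We should therefore expect unequal support despite equal biological distinctness. Lowland and foothill should have higher stability and smaller p-values, while the summit will probably be unstable, nonsignificant or merged. We cannot read that as weaker divergence. We can check by repeatedly subsampling every site to ten and rerunning the whole analysis, including ordination, and by comparing pairwise AMOVA differentiation. Sampling more summit plants is the best remedy.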